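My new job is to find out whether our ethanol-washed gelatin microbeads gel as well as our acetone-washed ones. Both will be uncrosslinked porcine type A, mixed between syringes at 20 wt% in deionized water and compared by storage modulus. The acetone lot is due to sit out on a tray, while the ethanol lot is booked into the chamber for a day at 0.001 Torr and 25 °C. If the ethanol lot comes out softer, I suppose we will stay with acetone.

Most people would pump down the lot with the less volatile solvent, leave the heater off and consider the beads unaffected. But that would put a second variable into my comparison. High vacuum alone makes these beads take about six times as long to absorb a droplet, and the sluggish hydration holds back gelation in the syringes. I could end up blaming ethanol for softness caused by the chamber.

So both lots need the same drying, and since I want freshly mixed performance, it should be in air. I will start from a single emulsion batch, divide it between the washes and confirm that the bead sizes match. Each lot will then lie thinly spread in a ventilated space for 24 hours, at atmospheric pressure, 25 °C and roughly 25% relative humidity. From there they go directly into sealed jars, with no vacuum at the end. Any concern about remaining ethanol gets its own measurement.

For each run, I will weigh 400 mg into a syringe and draw 1.6 mL of deionized water into its partner. I will clear the air, join them and count 100 round trips at one a second, working at 25 °C. The gel goes onto parallel plates immediately, for a storage modulus at 1 Hz, 0.5% strain and 25 °C. Air removal, stroke count and time in water must not drift between lots.

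What if someone runs the chamber before I get there? The beads would still be usable. I would let beads and water stand in one syringe for an hour at room temperature, treating both lots alike, because vacuum-dried and air-dried beads mix to similar stiffness after that wait. But I would lose the comparison of immediate gelation.

I will cancel the chamber booking and set out two trays.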